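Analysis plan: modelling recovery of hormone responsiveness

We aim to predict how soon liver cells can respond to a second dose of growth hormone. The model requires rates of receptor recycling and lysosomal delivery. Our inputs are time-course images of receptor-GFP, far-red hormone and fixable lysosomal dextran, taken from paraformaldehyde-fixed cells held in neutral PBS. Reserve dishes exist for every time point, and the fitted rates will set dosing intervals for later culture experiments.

Fitting will wait until GFP detectability is checked. Despite fixation and neutral storage, lysosomal tag may remain masked, which the model would misread as recycling or destruction. Reserve dishes will receive 20 minutes of saponin, 0.25 mg/mL in neutral PBS, at room temperature. We will compare background-subtracted GFP in dextran-defined regions with time-matched unpermeabilized dishes, imaged identically in neutral buffer. If signal increases, permeabilized values will inform delivery rates. Absent signal alone will never count as recycling. Because masking has little supporting evidence, we will report both measurements and describe residual acidity as unproven.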